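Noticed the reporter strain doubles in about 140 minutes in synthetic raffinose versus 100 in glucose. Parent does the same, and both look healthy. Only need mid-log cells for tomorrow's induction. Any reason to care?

No, those are normal doubling times for synthetic medium. Yeast grow more slowly on raffinose, and the matching parent tells you the reporter isn't responsible.

Just use 140 minutes when setting up tonight's culture. Sixteen hours is about seven doublings, so an actively growing raffinose culture diluted to OD600 0.004 should reach roughly 0.5. Cells coming from glucose or a saturated culture will lag, so start a second flask three or four times denser and use whichever is in mid-log tomorrow.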